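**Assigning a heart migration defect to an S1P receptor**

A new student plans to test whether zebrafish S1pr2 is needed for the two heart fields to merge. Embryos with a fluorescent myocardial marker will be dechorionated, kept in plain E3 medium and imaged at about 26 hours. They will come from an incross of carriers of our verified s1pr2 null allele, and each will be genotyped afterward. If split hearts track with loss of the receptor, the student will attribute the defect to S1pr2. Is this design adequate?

A phenotype identifies a receptor only as reliably as the intervention singles that receptor out. For an antagonist, this depends on concentration, receptor sequence and exposure. In zebrafish embryos bathed at 50–100 µM, S1P antagonists can act differently from their mammalian labels. VPC23019 appears to counter S1pr2, which it supposedly spares, while on slimmer evidence JTE013 can miss it. Drug experiments therefore need a dose series and genetic support.

These embryos will sit in plain E3, and they lack the receptor through a verified mutation. No drug label enters the argument, so the standard sibling comparison is adequate.

1. Cross several pairs of confirmed carriers and keep the clutches separate. This stops one poor clutch from deciding the result.
2. Collect enough eggs to allow for only about a quarter being homozygous. Their siblings supply controls of matching age and background.
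3. Raise all embryos at 28.5 °C and similar density, and dechorionate them in the same way. Uneven handling can cause damage or delay.
4. Confirm the stage from features other than the heart. A delayed embryo could otherwise be mistaken for one whose heart fields cannot merge.
5. Image each embryo in the same orientation, and record one or two myocardial domains before learning its genotype. Blind scoring keeps expectations out of borderline calls.
6. Genotype every imaged embryo, including the normal ones, alongside known DNA controls. Testing only affected embryos would hide mutants with fused hearts.
7. Compare the proportion of split hearts across genotypes within each clutch. The defect should follow the homozygous genotype in every cross.

An antagonist titration or receptor overexpression panel is unnecessary when a mutant establishes the receptor. Run the cross as planned, and if the defect follows the genotype, conclude that S1pr2 is required.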